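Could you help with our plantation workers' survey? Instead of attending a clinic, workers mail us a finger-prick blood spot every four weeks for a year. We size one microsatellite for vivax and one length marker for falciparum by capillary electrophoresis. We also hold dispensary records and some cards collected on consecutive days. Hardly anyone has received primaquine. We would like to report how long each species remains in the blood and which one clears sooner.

The standard analysis reconstructs each species' infection histories and compares mean durations, but it is tilted toward making vivax look faster. Vivax relapses can share a microsatellite allele with the preceding infection, so the model can read four months of continuous carriage as a few short episodes. It tends to prefer that reading, pulling down both duration and time to relapse. Falciparum has no relapses to be confused with persistence.

First, estimate detection from the consecutive-day cards and use it for your priors. Rough initial values are 0.5 for vivax and 0.7 for falciparum, though blood spots may perform worse.

Second, fit allele-specific acquisition rates, detectability and Weibull durations (mean d, shape k, scale d/Γ(1+1/k)), adding relapse and liver-clearance rates for vivax. Draw infection times, clearance times and parameters jointly by MCMC. Use the dispensary records to mark treatment and protected periods.

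Third, and most important, find out whether your survey could recognize a long infection. Simulate four-weekly cards across combinations of duration, shape, detectability and relapse rate, including means severalfold above your fitted ones. Keep the priors fixed, refit, and graph recovered against supplied values for each species. All supplied means that reproduce your estimate stay in contention. Falciparum should generally be recovered unless detection is poor or k is small.

Fourth, examine streaks of positive cards, fit vivax with no relapses, and discard every second card to probe the effect of sampling frequency. Mainly single positives and a duration that stays short without relapses favor brief carriage, bearing in mind that false negatives interrupt streaks.

Finally, unless long durations proved recoverable, present vivax duration as a probable lower bound for carriage detectable by genotyping. Its upper credible limit is no ceiling, so even separated intervals cannot establish which species clears sooner. Note that relapses are probably overcounted, and assign recurrences probabilities only. This bias was shown in one model family assuming constant detection and relapse rates, so let your own simulations decide how far it applies.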